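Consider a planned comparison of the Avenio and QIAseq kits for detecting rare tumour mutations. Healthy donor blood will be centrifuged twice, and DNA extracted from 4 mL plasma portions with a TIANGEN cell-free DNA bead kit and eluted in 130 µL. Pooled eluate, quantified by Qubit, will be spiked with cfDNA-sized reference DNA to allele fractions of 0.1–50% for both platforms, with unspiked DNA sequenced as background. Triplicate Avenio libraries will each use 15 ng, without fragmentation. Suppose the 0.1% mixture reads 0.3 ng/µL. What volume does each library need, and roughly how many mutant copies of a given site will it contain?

Cell-free DNA circulates as fragments of roughly 170 base pairs, already short enough for adapter ligation, so it needs no fragmentation. Qubit measures the mass of double-stranded DNA, and that mass can be converted into genome copies because one haploid human genome weighs about 3.3 pg. Each haploid genome contributes one copy of a given site, and the allele fraction tells us what proportion of those copies are mutant.

At 0.3 ng/µL, each library needs 15 ÷ 0.3 = **50 µL**. The triplicate therefore takes 150 µL of this mixture, drawn from the pooled eluates.

An input of 15 ng is 15,000 pg, or roughly 4,500 haploid genomes. At an allele fraction of 0.1%, each library receives **about 4 to 5 mutant copies** of a given site, on average.

With so few molecules, sampling matters. The count follows approximately a Poisson distribution with a standard deviation of about 2, so most aliquots will hold between 2 and 7 copies, and about 1% will hold none. Ligation and capture then lose some of them. If, as a rough illustration, half are recovered, only about two remain, and around one library in ten has none at that site. Deeper sequencing cannot restore missing molecules, so scattered allele fractions and some missed calls are expected at 0.1% even when the kit is working properly.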